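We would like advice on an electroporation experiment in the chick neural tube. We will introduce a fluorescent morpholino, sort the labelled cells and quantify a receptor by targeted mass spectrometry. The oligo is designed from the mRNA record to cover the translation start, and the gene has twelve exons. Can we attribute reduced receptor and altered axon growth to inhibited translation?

Peptide measurements alone cannot separate inhibited translation from disrupted splicing. Locate your target in genomic sequence. An internal-exon target can trigger skipping, even at a start codon in zebrafish. Limited Xenopus evidence shows junction targets can trigger intron retention through about 12 contiguous paired bases.

Check your chick cells for both by RT-PCR around the target, at the experimental dose. Use DNase, omit reverse transcriptase from one reaction, and compare with sorted control-electroporated cells. Sequence enriched abnormal products, and if you find any, do not credit translation alone.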